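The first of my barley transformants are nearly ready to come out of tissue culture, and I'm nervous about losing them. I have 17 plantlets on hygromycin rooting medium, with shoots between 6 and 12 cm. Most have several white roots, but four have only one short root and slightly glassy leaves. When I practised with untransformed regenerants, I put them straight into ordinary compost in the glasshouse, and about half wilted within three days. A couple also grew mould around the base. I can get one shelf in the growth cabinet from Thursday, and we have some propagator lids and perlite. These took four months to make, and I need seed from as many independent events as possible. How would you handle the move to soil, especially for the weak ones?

I'd move the 13 well-rooted plants into the cabinet under lids on Thursday and hold back the weak four. Your practice plants probably dried out, because leaves grown in culture control water loss poorly.

1. Wash off all the agar in lukewarm water, since its sugar feeds mould.
2. Pot individually into 7 to 9 cm pots of moist, drained seed compost mixed 3:1 with perlite. Label each with its source callus, as plants sharing one may be the same event.
3. Cover and grow at about 15 to 18°C with 16 hours of moderate light, around 150 µmol/m²/s.
4. Open the vents after three or four days, then raise the lids gradually, removing them by day 10 to 14. Cover again if plants wilt, and ventilate more if mould appears.
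5. Pot on and feed once roots reach the drainage holes, and bag the ears before flowering.

Give the weak four two or three weeks on fresh medium without hormones or hygromycin, in vented vessels with about 0.8% agar to reduce glassiness. Pot them once they have two or three roots. If they stall, try equal parts compost and perlite with slower weaning.

Check all 17 by PCR, especially those four, since poor rooting on hygromycin can indicate an escape.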